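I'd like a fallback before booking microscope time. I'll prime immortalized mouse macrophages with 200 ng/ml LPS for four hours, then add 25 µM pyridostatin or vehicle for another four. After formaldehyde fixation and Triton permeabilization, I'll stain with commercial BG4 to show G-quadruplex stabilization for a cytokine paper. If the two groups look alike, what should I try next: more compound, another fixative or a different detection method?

Best answer: All three options keep the same biology, with the drug acting on cells that another treatment has already changed. When the thing being measured is continually made and unmade, the cell's state can decide whether a stabilizer causes any accumulation. If nothing accumulates, better detection has nothing to recover.

In your schedule the priming is what matters. LPS before pyridostatin prevents the BG4 rise in this system. So does adding them together, even though that treatment strongly suppresses cytokines. A loss of transcription, and hence of single-stranded DNA able to fold, may be responsible, but this hasn't been established. You could spend weeks troubleshooting a sound antibody and an active compound.

Changing method is a poor bet, since the loss under co-treatment extends to BG4 flow cytometry and can appear in an antibody-independent pull-down. Raising the dose brings its own trouble, as pyridostatin becomes toxic above 25 µM when LPS is present.

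What you should try, preferably in the very first session, is omitting LPS. Give unprimed cells vehicle or 25 µM pyridostatin for four hours, and make that your primary evidence. Quantify nuclear BG4 and check that treated divided by vehicle exceeds one across three independent experiments. Should the paper require elevated signal after LPS exposure, reverse your order: give ligand or vehicle for four hours, then LPS, and collect cytokine data that way too.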